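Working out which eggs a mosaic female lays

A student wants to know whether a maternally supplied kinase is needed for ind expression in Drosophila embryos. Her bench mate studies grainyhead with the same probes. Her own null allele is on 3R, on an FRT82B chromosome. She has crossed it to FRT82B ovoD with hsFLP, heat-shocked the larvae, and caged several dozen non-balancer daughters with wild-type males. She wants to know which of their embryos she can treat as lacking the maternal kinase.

Her ovoD chromosome is the 3R one, and the required daughters are alive. GFP sorting becomes necessary when mutant/ovoD females die, as with grh over the common 2R chromosome, whose insertion probably disrupts grh. That does not apply here.

The standard reasoning therefore holds. Germ cells retaining ovoD cannot complete oogenesis. Recombination at FRT82B can produce cells that lose ovoD and thereby become homozygous for her allele. It follows that essentially every egg comes from a mutant clone. She should confirm that unshocked sisters lay none, then fix and stain the whole collection.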